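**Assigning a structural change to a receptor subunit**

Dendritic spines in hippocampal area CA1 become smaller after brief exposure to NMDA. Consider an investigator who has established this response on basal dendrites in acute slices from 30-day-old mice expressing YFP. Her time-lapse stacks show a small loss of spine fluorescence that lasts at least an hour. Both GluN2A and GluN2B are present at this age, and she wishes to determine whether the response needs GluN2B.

The outcome depends chiefly on where her antagonist binds. Shrinkage requires agonist binding and the cytoplasmic tail of GluN2B, but not the passage of ions. It therefore survives the pore blocker MK-801 and the glycine-site antagonist 7-chlorokynurenate. It also survives the standard GluN2B inhibitor Ro 25-6981, which acts allosterically at the amino-terminal domain, even when receptor current falls by half. The appropriate reagent is conantokin-G, which competes for the GluN2B glutamate site and prevents roughly three-quarters of the volume loss.

Slices receive 2 µM conantokin-G or vehicle for 40 minutes before recording and continuously thereafter. About 15 spines, spread over several dendritic segments, are imaged at 4-minute intervals. After a 30-minute baseline, 20 µM NMDA is applied for 3 minutes, and imaging continues for an hour.

Relative volume is F/F₀, where F is the spine's integrated fluorescence, less background and corrected for overall brightness fluctuations, and F₀ is its baseline average. Since the effect is small, experiments with fitted baseline drift exceeding 7% are excluded. Groups are compared at 50–60 minutes with the animal as the replicate. Eight or nine animals per group is a starting point, subject to pilot variance.

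Persistent shrinkage calls for a test of peptide activity. NMDA receptor field potentials, recorded in 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin, should fall by about two-thirds. As further controls, D-APV should abolish shrinkage and MK-801 should not. If MK-801 does, the preparation probably requires current, and allosteric inhibitors may then be informative.

Conantokin-G cannot distinguish receptors whose GluN2 subunits are both GluN2B from those that also contain GluN2A. Its selectivity is not fully established, so deleting GluN2B or replacing its tail gives firmer evidence. Synaptic depression cannot replace imaging, because GluN2A inhibition reduces depression while sparing shrinkage. Cultures, other ages and synaptic induction each require fresh validation.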